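Can an RNA's length tell you how it was made? Transcription starts are sometimes mapped by withholding one nucleotide and sizing the stalled transcripts. But a polymerase that starts downstream and slips past the stop can make the length expected from an upstream start. Two origins then look like one until the first nucleotide is identified.

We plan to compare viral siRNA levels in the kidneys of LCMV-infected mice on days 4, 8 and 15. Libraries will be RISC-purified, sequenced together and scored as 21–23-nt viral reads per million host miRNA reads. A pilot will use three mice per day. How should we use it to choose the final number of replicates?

This score also infers origin from length, and replication cannot separate species that share a bin. Our counterpart of the read-through transcript is a family of viral end fragments with a non-templated 5′ G. Apparently made largely without Dicer, they survive RISC purification and spill from 20 nt into the window. They abound in spleen and may inflate kidney scores, so check before estimating variance.

1. Align pilot reads locally, allowing three soft-clipped bases and including them in read length.
2. Flag reads starting at any segment terminus with the extra G, a trailing C in reverse-strand records.
3. Keep other terminal reads, since likely siRNAs cluster there.
4. Score with and without flagged reads, and base replicate numbers on the unflagged score's variance.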